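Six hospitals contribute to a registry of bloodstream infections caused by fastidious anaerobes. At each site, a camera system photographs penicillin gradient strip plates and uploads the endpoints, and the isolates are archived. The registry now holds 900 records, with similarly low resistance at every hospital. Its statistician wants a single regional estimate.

The usual approach pools the counts, but pooling preserves a shared bias: strips tend to read penicillin endpoints low in these organisms, however they are recorded. If each site detects a fraction s of true resistance R, the pooled rate approaches sR. That fraction is poorly known and could be near one half.

To recover the remainder, randomly sample archived strip-susceptible isolates for agar dilution at the same breakpoint. With q the fraction proving resistant and p the confirmed strip-resistant fraction, R = p + (1 − p)q. Until then, label the regional figure a probable underestimate.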